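What can a replicate reveal about something that every replicate shares?

In fluorescent assays of vesicle fusion, the signal can depend on which vesicles carry which probes, possibly through dye transfer. Repeating one arrangement gives reassuring agreement, and only reversing it uncovers the problem.

In vaccine testing, rabbits immunized together share unidentified influences on antibody potency. Another group given the same vaccine may differ considerably, however carefully the samples are measured. In both cases, internal agreement understates the uncertainty.

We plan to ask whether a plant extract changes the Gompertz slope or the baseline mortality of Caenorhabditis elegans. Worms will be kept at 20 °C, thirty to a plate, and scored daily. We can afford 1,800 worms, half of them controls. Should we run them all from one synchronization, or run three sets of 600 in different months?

A single synchronization resembles one probe arrangement or one rabbit group. It would give tight intervals that could support a label peculiar to that batch. There is nothing to reverse here, so the batch itself must change.

In mice, the split between slope and baseline can differ sharply across cohorts, despite high significance and a reproducible hazard ratio. That is grounds for checking in worms, so choose the three sets.

1. Start each independently, with fresh plates and concurrent controls.
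2. Report its survival curves and Cox hazard ratio.
3. Fit each separately from treatment onset, without pooling.
4. Classify the extract only if the parameter changes recur with similar direction and size.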